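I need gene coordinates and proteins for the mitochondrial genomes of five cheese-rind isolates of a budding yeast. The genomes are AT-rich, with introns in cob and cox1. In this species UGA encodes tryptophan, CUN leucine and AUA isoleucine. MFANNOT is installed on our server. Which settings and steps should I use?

One option will govern both start selection and translation, and a value that suits the second can let chance triplets mislead the first. In Saccharomyces, choosing the true code, table 3, makes MFANNOT accept upstream AUAs and lengthen genes falsely. There, coordinates have to come from table 4, with translation done separately.

That conflict arises only if the organism needs a different table from the one that places starts well. My yeast's assignments are those of table 4, so the same value serves both purposes. I'll simply run MFANNOT with the species' own code, `-g 4`, and keep both its coordinates and its proteins.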